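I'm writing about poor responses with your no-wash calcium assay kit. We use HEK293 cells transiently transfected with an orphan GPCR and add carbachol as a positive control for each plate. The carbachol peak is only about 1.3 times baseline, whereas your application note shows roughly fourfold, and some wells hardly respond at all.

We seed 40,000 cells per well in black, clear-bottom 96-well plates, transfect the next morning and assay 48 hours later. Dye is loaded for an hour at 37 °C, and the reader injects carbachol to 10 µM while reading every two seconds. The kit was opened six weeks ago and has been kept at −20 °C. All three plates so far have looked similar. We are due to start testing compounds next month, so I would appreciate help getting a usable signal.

The likeliest cause is overgrown cells lifting during injection. Seeding 40,000 HEK293 cells three days before reading usually gives a crowded, loosely attached layer, which would explain both weak and missing responses. Compare wells under the microscope before and after injection, and look for abrupt drops in the raw traces.

Use poly-D-lysine plates and seed 10,000 to 15,000 cells, or transfect in bulk and replate 40,000 to 50,000 the day before reading. Aim for about 90% confluence, and inject more slowly.

Your carbachol dose may also be limiting, since 10 µM is often submaximal at the endogenous muscarinic receptors. Use freshly diluted 100 µM, added as a 5× solution for good mixing.

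Poor dye loading or a raised baseline comes next. On one test plate, compare untransfected, empty-vector and receptor-transfected cells at both densities, using carbachol and, in separate wells, 1 to 5 µM ionomycin. If both transfected groups respond poorly, reduce DNA and reagent. If only receptor wells do, use less receptor plasmid, since constitutive activity can raise resting calcium or deplete stores. Excess receptor might also tie up the Gq that muscarinic receptors need, so if those wells stay weak, try cotransfecting a little Gαq, with a Gαq-only control. If even ionomycin gives little signal in healthy untransfected cells, try a fresh dye aliquot, with 2.5 mM probenecid if the kit lacks it, and check that the detector isn't near saturation.

Should fresh dye also fail, send us the lot number and raw traces so we can investigate before your compound testing starts.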